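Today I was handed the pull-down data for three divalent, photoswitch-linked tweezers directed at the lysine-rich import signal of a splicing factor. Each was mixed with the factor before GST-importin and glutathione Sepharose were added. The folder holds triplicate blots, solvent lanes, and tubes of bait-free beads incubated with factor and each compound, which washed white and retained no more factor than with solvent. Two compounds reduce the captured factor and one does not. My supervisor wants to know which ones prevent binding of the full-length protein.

I will quantify the pull-downs as they stand and report from them. For each lane I will subtract background, divide the splicing factor signal by the importin signal, and compare that ratio with the solvent lane from the same repeat, using exposures in the linear range.

Tweezers like these can mislead when they adsorb to glutathione Sepharose, since lost compound or tethered prey can conceal inhibition. That would show up as bait-free beads staying yellow or holding extra prey, and it would send me to a solution anisotropy assay. Here the beads washed white and prey retention matched solvent for all three compounds, so that cause is absent. The compounds also met the factor before importin did, so none had to break up an existing complex.

There is no need to order a labelled peptide. If the reductions hold across the repeats, I will say that two compounds prevent full-length binding and that the third shows no detectable effect at this concentration. The claim will cover purified proteins only.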